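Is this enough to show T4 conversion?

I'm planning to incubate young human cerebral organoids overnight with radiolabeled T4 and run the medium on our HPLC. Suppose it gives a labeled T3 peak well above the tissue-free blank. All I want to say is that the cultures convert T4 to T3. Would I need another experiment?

No. The trouble with medium arises when it is negative: young cerebral organoids can release no detectable T3 even though their sonicates contain active deiodinase-2. With a peak well above the blank, you have no false negative to rule out.

Identify the peak against a T3 standard, express it as a fraction of total counts, and subtract the fraction in a blank incubated equally long with the same tracer. That accounts for contaminating T3 and conversion without tissue. Show both traces and conclude that your cultures convert T4 to T3.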